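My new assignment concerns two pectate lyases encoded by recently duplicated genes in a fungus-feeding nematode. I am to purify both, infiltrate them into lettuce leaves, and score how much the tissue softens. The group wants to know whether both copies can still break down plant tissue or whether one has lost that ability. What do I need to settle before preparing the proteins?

I could mistake a buffer effect for lost function. In *Nicotiana benthamiana*, one nematode pectate lyase macerates within hours at pH 3.8 but hardly marks leaves in phosphate-buffered saline. I don't know that lettuce or my pair will behave likewise, but optima within a species can span roughly pH 4 to 9, so I should check. I will measure both pH curves on polygalacturonic acid, dialyze each copy into phosphate-free buffer near its own peak, and infiltrate equal amounts beside the corresponding plain buffers. Those are the patches I will score, recording the buffer with each.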